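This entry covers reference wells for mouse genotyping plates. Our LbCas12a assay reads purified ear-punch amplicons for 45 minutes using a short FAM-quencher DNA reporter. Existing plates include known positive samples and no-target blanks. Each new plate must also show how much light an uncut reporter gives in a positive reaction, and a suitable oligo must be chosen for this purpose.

Most people would first try full phosphorothioate or 2′-O-methyl modification. Activated LbCas12a cleaves both, raising the apparent background.

1. Order locked nucleic acid (LNA) throughout, because partial substitution only delays or repositions cuts.
2. Test each lot for 90 minutes with and without target, because evidence is limited and results differ across labs. Require matching traces.
3. Run plain DNA alongside and require a strong rise, because inactive enzyme would mimic protection.
4. Confirm a lasting full-length band without fragments on a urea gel, because fluorescence can miss slight cleavage.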